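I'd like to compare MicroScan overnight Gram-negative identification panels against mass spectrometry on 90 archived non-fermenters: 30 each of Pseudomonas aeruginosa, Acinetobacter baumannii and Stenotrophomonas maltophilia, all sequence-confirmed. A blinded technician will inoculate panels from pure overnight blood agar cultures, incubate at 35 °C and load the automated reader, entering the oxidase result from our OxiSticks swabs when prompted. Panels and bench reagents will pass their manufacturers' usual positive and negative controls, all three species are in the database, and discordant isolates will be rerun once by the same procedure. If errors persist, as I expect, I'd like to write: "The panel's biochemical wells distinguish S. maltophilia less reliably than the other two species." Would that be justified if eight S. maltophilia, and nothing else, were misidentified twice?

The claim places the fault in the wells, so it depends on excluding everything else between the isolate and the reported name. Sequence confirmation settles identity, pure overnight cultures address contamination and culture age, and all three species are in the database. Eight failures in 30 against none in 60 would also be hard to attribute to chance.

The reader, however, combines the well reactions with an oxidase result obtained at the bench. S. maltophilia is conventionally treated as oxidase-negative, yet some isolates test positive, depending partly on reagent and reading time. If the database expects a negative, a positive entry could redirect the identification even when every well has reacted correctly.

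Would the controls catch this? They show that the swabs distinguish a clear positive from a clear negative, but not how they behave with these isolates. The other two species offer little reassurance, since P. aeruginosa is strongly positive and A. baumannii is negative. Blinding cannot alter a real color change, and a rerun with the same swabs would probably reproduce it. An oxidase mismatch could therefore yield exactly the proposed pattern of repeatable errors confined to S. maltophilia. So could inadequate wells, and the final identifications cannot separate these explanations.

The sentence would not be justified on that result alone. Run the comparison, retaining the well profiles and oxidase entries, and reinterpret any misidentified S. maltophilia entered as positive using the same profile with oxidase set to negative. Errors that disappear implicate the oxidase entry and its handling by the database. Only errors that persist with a negative entry should count toward a claim about the wells, as interpreted by that database.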